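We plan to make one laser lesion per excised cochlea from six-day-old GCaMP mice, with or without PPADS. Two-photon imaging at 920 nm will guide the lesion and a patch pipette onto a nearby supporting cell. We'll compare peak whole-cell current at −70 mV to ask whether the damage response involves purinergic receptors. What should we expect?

Most people would ask about desensitisation from earlier lesions, but you make only one per cochlea.

Your setup also resembles those in which a specimen's own changing light is mistaken for a reporter's. Injured cochlear epithelium can brighten without indicator, probably through cell shrinkage. Because that brightening lasts about a minute and is reduced by PPADS, a calcium claim based on fluorescence needs identically ablated indicator-negative tissue.

That confusion requires two sources of light entering the measurement, however, and yours comes from an electrode. The images only position the lesion and pipette, and extra photons at the detector add nothing to the recorded current.

Expect a transient inward current, smaller in PPADS if receptors sensitive to it contribute. Go ahead with your usual recordings, and compare peak currents between drug and vehicle as planned.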